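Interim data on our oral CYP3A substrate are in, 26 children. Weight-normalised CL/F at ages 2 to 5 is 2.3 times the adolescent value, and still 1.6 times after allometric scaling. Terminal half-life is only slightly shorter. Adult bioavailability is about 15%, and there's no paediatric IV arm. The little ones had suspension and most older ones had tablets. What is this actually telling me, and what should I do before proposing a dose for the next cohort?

My best bet is lower bioavailability in the younger children. Size explains the drop from 2.3 to 1.6, and would itself shorten half-life by about 30%. If the remainder were systemic clearance, half-life should be less than half the adolescent value, assuming similar volume per kg.

The suspension could be delivering less drug, or young children could have greater gut or hepatic first-pass extraction. At 15% bioavailability, a fall to about 9% explains the whole gap. With age and formulation confounded, these data can't establish which.

Before proposing a dose, I would:

1. Check suspension potency, resuspension, syringe or tube losses, spitting, food and CYP3A inducers.
2. Look for adult relative bioavailability data, and compare the older children on suspension with their peers on tablets. Low exposure in those children implicates formulation.
3. Compare metabolite-to-parent AUC ratios, if available. Higher ratios favour metabolism, while proportionate falls in both favour poor delivery.
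4. Fit a population model with fixed allometric exponents (0.75 and 1), testing formulation and age on bioavailability against age on clearance. Confirm sampling captures the true terminal phase.

If the same ages will receive the same suspension, dose from their observed CL/F, about 2.3 times the adolescent mg/kg dose for equal AUC. Step up with sentinel PK and check Cmax. If the formulation or its handling changes, bridge first, ideally with an adult crossover, because better delivery could make that dose excessive.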